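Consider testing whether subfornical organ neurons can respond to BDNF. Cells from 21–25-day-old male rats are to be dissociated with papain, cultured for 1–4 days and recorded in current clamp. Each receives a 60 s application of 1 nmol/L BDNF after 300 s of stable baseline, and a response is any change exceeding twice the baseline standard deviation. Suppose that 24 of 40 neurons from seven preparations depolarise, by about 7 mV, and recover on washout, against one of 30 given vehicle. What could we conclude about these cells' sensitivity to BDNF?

The first thing I would ask is whether your threshold could mistake drift or a perfusion artefact for a response, since twice the baseline standard deviation is a fairly easy bar to cross. To explain your result, that would have to happen in more than half of recordings. Vehicle puts it at about 3%, against 60% with BDNF, and a consistent 7 mV depolarisation that reverses on washout looks very unlike a deteriorating seal.

The preparation also deserves a thought. Papain can clip surface receptors, but the cells have at least a day to replace them, and any lasting damage would tend to hide responses. Culture could shift receptor expression, which matters for the exact percentage but is unlikely to create such a common response from nothing. Dissociation also removes most synaptic input, making relay through other neurons unlikely.

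You could conclude that a substantial fraction of dissociated subfornical organ neurons from juvenile male rats, about 60% under these conditions, are sensitive to 1 nmol/L BDNF and respond with a reversible depolarisation of about 7 mV, most likely through a direct action. That concentration is reasonable for TrkB activation, although identifying the receptor and establishing a role in the intact animal would be separate experiments.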